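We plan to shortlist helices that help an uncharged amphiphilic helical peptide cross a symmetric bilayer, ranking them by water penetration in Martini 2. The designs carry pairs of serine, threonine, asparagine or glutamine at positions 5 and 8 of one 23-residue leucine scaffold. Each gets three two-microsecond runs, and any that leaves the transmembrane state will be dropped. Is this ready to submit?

A helix slipping out of the membrane is the usual concern, and your rejection rule covers it. You are also judging function by an accompanying sign, which fails if some candidates work without showing it. Capsule-rich bacteria, for instance, can look hardly slimy, probably because they shed little polymer.

The equivalent here arises when residue depth varies. Polar residues near the midplane can aid crossing by depleting tails while admitting no water, and so get underrated. Labs differ on this, so a depth series calls for central tail counts and a check against barriers.

Your substitutions, though, all occupy positions 5 and 8, at an intermediate depth that water can reach. For changes of residue type at fixed sites, with no aromatics involved, water penetration tracks the barrier well. Submit the runs and shortlist the wettest.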